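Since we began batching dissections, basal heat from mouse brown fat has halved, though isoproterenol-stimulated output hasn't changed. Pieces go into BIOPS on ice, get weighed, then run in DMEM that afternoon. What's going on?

My best bet is the wait on ice. Hours of chilling can halve brown fat's basal heat while sparing stimulated output, so the normal isoproterenol result shows only that thermogenic capacity survives. BIOPS is designed to protect mitochondria in tissue that will be permeabilised, but resting heat probably depends on cell signalling and fuel supply too.

Put the pieces straight into high-glucose DMEM with stabilised glutamine, HEPES and 1% BSA at 37 °C. They can wait there for up to six hours with basal heat close to fresh.

I'd consider these causes, in order:

- The tissue hasn't recovered from chilling. DMEM on ice lowers basal heat too, so changing only the buffer is unlikely to help. Don't count on brief rewarming or assume room temperature is safe.
- The delay itself lowers basal heat. This is less likely, but fresh tissue can still be stimulated by norepinephrine released during handling and dissection, so your old baseline may have been high. A fixed interval in warm medium will make samples comparable.
- The pieces gain weight during storage. This should lower stimulated heat per gram too, so it only matters if you're comparing that in raw microwatts. Blot and weigh straight after dissection.

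To tell them apart, split the pads from three mice into matched pieces. Load one immediately, and hold the others for your usual delay in cold BIOPS, cold DMEM or DMEM at 37 °C. Compare absolute basal heat per gram, and finish every run with isoproterenol.

If both cold groups are low and the warm one matches fresh, chilling is the cause. If only BIOPS is low, it's the buffer. If all held pieces are low, time is the cause, and a separate fresh piece with about 1 µM propranolol will help show whether the old baseline included adrenergic drive.

If no holding condition works, dissect in smaller batches that you can load within an hour. Either way, record each piece's waiting time and balance groups across dissection order. Don't pool basal values or fold changes from chilled and unchilled tissue, since the low baseline inflates the apparent response. You can get a first clue today by plotting existing basal values against dissection order.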